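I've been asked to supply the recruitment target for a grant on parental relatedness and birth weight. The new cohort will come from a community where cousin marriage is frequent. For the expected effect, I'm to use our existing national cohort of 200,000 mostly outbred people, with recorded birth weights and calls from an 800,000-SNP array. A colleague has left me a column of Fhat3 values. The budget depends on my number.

My target will scale with the inverse square of the slope, so I need that slope right. Fhat3 worries me. It responds to common SNPs that happen to be homozygous, while the damage seems to come chiefly from rare recessives inside long segments shared by descent. In our outbred cohort, much of its variance could be noise.

I'll compute F_ROH instead, calling runs of homozygosity of at least 1,500 kb from the cleaned, unpruned autosomal calls and dividing each total by 3,000,000 kb. Then I'll regress birth weight on it, with age, sex and ten principal components.

Fhat3 should give approximately var(F_ROH)/var(Fhat3) times that slope, even with this many people. If the ratio were a half, I'd request four times the necessary recruits.

For 80% power at two-sided 5% significance, I need N ≈ [2.8 × residual SD/(slope × SD(F_ROH))]², using the spread of F_ROH anticipated in the new community. I'll repeat this across the slope's confidence interval.

The literature isn't settled, so before sending a number I'll check whether F_ROH holds its effect with Fhat3 beside it.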